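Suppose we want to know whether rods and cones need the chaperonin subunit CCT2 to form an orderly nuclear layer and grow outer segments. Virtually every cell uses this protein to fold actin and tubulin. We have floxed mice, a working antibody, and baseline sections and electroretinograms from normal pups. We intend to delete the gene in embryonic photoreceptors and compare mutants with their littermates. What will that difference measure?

A quick cross to the 12-kb promoter Crx-Cre could wrongly credit photoreceptor CCT2 with keeping the retina layered. Cre removes the gene wherever it acts, so, schematically:

Observed defect = P + E + B + I.

Here P comes from deletion in photoreceptors, E from pigment epithelium, B from brain and other sites, and I from their interactions.

For a gene used only by photoreceptors, the last three terms vanish. For a universally required gene, they vanish only if Cre spares those tissues. The 12-kb transgene reaches both epithelium and brain, so whorls, stunting, and early death cannot be assigned to P. Subtracting Cre-negative littermates removes none of these terms. Nor do electroretinograms separate them, since P alone can flatten the response.

We must therefore shrink the extra terms by design, using the 219-kb BAC-Crx-Cre, which has no detectable epithelial activity. Verify this with a tdTomato reporter, checking bipolar cells too, and examine postnatal day 9 retinas by light and electron microscopy. P may prove to be missing outer segments in a normally layered retina.

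That E causes whorls remains unproven, because Cre timing and efficiency could also contribute.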